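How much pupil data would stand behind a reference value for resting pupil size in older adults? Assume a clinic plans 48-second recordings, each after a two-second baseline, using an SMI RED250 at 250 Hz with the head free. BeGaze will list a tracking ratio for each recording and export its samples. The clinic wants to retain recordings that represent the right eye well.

Most people would multiply the ratio by 48 seconds. To see why that fails, divide the N = 48 × 250 = 12,000 expected samples into V valid ones, B labeled as blinks, and L otherwise lost.

A ratio that forgives blinks is roughly R = (V + B)/N. Actual coverage is C = V/N, so C ≈ R − B/N. The multiplication therefore overstates recording time by about B/250 seconds.

With blinks of a few hundred milliseconds, that term is modest. In head-free RED250 recordings, however, long gaps also receive blink labels. Many affected trials pass screening, and R can approach one while one eye's C is only about two thirds.

The typical shortfall isn't established, so no fixed correction follows. Obtain V by counting raw right-eye samples with positive diameter and no blink label in every recording. Repeat for each baseline with N = 500, and find the longest blink in both.

Where ordinary blinking explains R − C, screen as usual. Where large shortfalls or multi-second blinks appear, apply one workable choice of limits: exclude recordings with blinks over 5,000 ms, or over 500 ms at baseline. Then use C to catch accumulated shorter gaps.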